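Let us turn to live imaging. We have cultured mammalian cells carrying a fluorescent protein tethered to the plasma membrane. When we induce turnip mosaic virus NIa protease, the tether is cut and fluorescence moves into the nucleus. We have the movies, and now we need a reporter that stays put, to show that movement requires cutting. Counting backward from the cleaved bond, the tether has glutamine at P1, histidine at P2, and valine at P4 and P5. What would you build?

First, reread your proposed mutant with the cut moved one residue upstream. Most of you chose glutamine to alanine. After the move, what sits at P4? It is the other valine. What follows the cut, at P1′? It is the alanine you just supplied. You have met two strong preferences of this protease, and it may tolerate histidine at P1. Your control could light up the nucleus, and you would wrongly conclude that movement needs no cleavage.

So make the check a habit. Take P8 through P3′, try shifts of one and two in both directions, and mark those with valine at P4 and alanine, serine, threonine or glycine at P1′. When the upstream shift fits, as ours does, put alanine at both P2 and P1 and check again.

I should say that the evidence is slim and the mechanism is only probable. Image the original, single and double versions with working and dead protease, and also blot for tags on both ends. A bright membrane can hide partial cleavage, so require that fragments be absent.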